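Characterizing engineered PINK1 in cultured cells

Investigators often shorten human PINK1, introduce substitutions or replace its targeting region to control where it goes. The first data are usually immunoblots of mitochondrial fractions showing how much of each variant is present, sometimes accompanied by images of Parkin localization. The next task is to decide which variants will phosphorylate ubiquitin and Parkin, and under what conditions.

Ranking variants by abundance is unreliable. PINK1 anchored directly in the outer membrane can accumulate without detectably phosphorylating either substrate, even after depolarization. The likely explanation is that activation depends on engaging the TOM import complex.

Begin, therefore, with the delivery route. Predict little or no signal from a direct anchor. Predict depolarization-dependent activity from wild type and from residues 111–581 bearing an HSP60, OTC or F1-ATPase beta presequence. Import does not guarantee activity: PINK1 residues 1–34 deliver that fragment without supporting activation. Presequence mutations that weaken TOM binding also reduce activation.

Next, verify that everything from Ile111 onward is retained. Residues 111–135 form a predicted helix that packs against the C-terminal extension. Slightly shorter fusions lose activation, and substitutions such as C125G and Q126P impair it.

Express the variants at controlled levels in knockout cells alongside wild type and kinase-inactive D384A. Include an HSP60 fusion of each retargeted fragment to distinguish targeting from truncation. Compare vehicle with 10 µM CCCP, initially for three hours. OPA1 cleavage confirms depolarization, while basal PINK1 cleavage indicates import.

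Finally, quantify mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin separately. Divide each by a mitochondrial loading control, then by the corresponding ratio for depolarized wild type. Provided the controls work, plentiful uncleaved protein without phospho-ubiquitin is the expected anchored pattern. Normal accumulation and phospho-Ser228 without phospho-ubiquitin suggest faulty substrate recognition. Reduced accumulation with neither phosphorylation signal suggests a catalytic or helix interface defect. On blue native PAGE, interface mutants lose the roughly 700 kDa PINK1–TOM complex more severely than D384A does.

The anchoring evidence is confined to immunoblots of one anchor in one cell background, weak activity remains possible, and findings vary between laboratories. Reported Parkin recruitment might reflect high expression or feedback amplification. Test each anchored construct directly and, if it signals, titrate expression while comparing recruitment with phosphorylation.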